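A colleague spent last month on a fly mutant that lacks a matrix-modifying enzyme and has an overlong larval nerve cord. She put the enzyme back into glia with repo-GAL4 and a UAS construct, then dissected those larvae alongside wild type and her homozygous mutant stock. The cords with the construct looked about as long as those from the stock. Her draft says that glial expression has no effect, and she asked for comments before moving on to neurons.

The data support only the statement that normal length was not restored. Her rescue larvae differ from the stock in a second way, because repo-GAL4 is a lethal insertion in a gene that controls glial differentiation. A single copy can make a long mutant cord longer by something approaching half. That figure has little evidence behind it and may not hold for her mutant, but an effect of that kind could cancel a large rescue.

She should collect homozygous mutants with the same driver chromosome and reporter but no enzyme construct (D), in parallel with rescue larvae (R), stock mutants (M) and wild type (W), keeping Tubby larvae out. Her present contrast mixes two quantities, since R − M = (D − M) − (D − R). The first is the driver's effect and the second is the rescue, and each needs its own confidence interval.

If D clearly exceeds R, the construct shortened the cords, although it may have corrected only the driver's contribution. If D, M and R agree closely, with narrow intervals, her reading stands.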